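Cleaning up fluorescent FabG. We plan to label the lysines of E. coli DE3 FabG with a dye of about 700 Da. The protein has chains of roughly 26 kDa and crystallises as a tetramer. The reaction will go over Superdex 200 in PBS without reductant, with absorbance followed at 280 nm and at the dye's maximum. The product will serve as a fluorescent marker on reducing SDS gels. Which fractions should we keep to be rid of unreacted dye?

Use the column in the ordinary way. Elution misleads when it is used to count subunits: unreduced DE3 FabG runs like a tetramer although it is mostly a disulfide-dependent hexamer. Here the job is to remove a 700 Da dye, and even a single chain is over thirty times heavier than that.

1. Equilibrate the column in PBS and load no more than about 2% of its volume, because small loads keep the peaks narrow.
2. Follow both wavelengths. The labelled protein gives an early peak that absorbs at both, while free dye emerges much later, whichever assemblies the protein forms.
3. Continue until the free dye has washed out, so that it cannot contaminate the next run.
4. Record the product as labelled FabG, with its elution volume. No subunit count is needed, since the marker will be denatured and reduced before use.
5. Pool the early protein peak and store it in the dark to limit bleaching. Use that pool as the marker, without further mass measurements.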